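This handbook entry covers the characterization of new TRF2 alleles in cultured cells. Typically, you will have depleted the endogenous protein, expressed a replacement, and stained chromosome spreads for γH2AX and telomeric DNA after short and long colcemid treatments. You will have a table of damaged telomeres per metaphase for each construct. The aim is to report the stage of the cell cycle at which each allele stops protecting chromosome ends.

1. Score untreated interphase nuclei for every allele. Short-arrest spreads reflect interphase damage only while mitotic deprotection keeps its usual lag of about four hours. A single substitution can apparently shorten it, so the entire early excess could be assigned to the wrong phase.

2. Run control, knockdown plus vector, wild-type rescue and mutant rescue lines together. Knockdown must raise interphase foci and wild-type rescue must suppress them, or a negative mutant result tells you nothing.

3. Collect spreads after 2 h and 24 h of 100 ng/mL colcemid to sample either side of the normal lag. Per line, score 45 nuclei, 15 early metaphases and 30 late metaphases in each of three biological replicates.

4. Subtract the wild-type rescue mean from the mutant mean within each assay and replicate. Do not subtract nuclei from spreads, since detection and sister-telomere resolution differ.

5. Read the three excesses together. An interphase excess means that early foci may be partly or wholly inherited. A 2 h excess with normal nuclei indicates accelerated mitotic deprotection, and 24 h minus 2 h then captures only later accumulation. An excess confined to 24 h means that prolonged arrest is still required, so that subtraction remains reasonable.

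6. Take the normal arrest response from the control line. Overexpressed wild-type TRF2 suppresses foci even at 24 h, so a mutant that exceeds it may simply permit the ordinary response.

7. At phospho-sites, test both alanine and aspartate. Opposite effects support regulation by phosphorylation, whereas matching defects may mean that neither replacement is tolerated.

8. Classify each allele in your own cells, because the evidence for acceleration is narrow and comes from fixed samples expressing ectopic protein. If a brief late-G2 defect would change your conclusion, add G2 scoring and shorter arrests.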